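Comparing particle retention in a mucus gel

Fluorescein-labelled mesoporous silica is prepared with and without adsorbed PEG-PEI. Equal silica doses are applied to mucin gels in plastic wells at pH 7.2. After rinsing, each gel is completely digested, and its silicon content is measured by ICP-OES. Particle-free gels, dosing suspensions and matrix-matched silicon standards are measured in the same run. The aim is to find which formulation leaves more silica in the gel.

Subtract the silicon in the blank gel from that in each sample, then divide by the silicon applied. These retained fractions can be compared directly.

Extra calibration would be needed if amounts were inferred from fluorescence, because adsorbed PEG-PEI can make fluorescein in mesoporous silica roughly 5 to 20 times dimmer in neutral buffer. Here, however, the instrument measures silicon, and its response does not depend on the brightness of the dye. The ordinary elemental calibration therefore serves both formulations, and the larger fraction indicates greater retention.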